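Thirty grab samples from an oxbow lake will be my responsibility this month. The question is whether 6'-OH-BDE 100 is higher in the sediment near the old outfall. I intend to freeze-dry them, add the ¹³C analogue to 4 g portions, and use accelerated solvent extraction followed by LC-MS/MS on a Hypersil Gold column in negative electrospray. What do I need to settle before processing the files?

Integration matters most. In this workflow the native compound and the label each give an extra peak slightly ahead of the parent, and the extraction enhances it. I am relying on one lab's working observations here, with no side-by-side test behind them. Still, my usual single window would cut out signal tied to both analyte and standard.

I'll acquire quantification and confirmation transitions and open the labeled trace first in every injection, since it shows where the pair sits even when matrix moves it. My ratio will be the two native areas added together, divided by the two labeled areas added together. Calibrants get identical treatment. This assumes similar responses for the two compounds, and it is workable without being proven superior.

An outfall sample with only the earlier native peak gets a tentative flag, because an unrelated isomer can appear there too.

I also need blank sediment spiked before extraction, from which I expect roughly 50% relative recovery despite summing. I'll build the two-peak processing method now and put measured recovery beside all thirty results.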